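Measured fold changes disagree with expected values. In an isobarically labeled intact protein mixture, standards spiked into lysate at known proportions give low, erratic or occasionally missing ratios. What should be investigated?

Investigate co-isolation of lysate first, since it compresses ratios toward 1:1, then weak reporter signal, which better explains erratic or missing values. The quickest test is to run the labeled standards alone at the same load. Correct ratios implicate the lysate, while persistent errors point to fragmentation or preparation.

- If the lysate is responsible, narrow the isolation window, select an uncrowded charge state, and lengthen the gradient or fractionate by size.
- If channels are missing or scatter worsens as reporter intensity falls, check the collision energy, then raise the ion target, injection time and microscans. Reporter release needs much more energy than sequencing, so stepped HCD at 30/40/50% can leave well-identified proteoforms unquantified. For iodoTMT, start with CID at 25% normalized energy for identification and a separate HCD scan at 80%, with a range that includes the reporters. Even then, many labeled proteoforms may lack a channel. The best energy may differ with tag and instrument, so tune it by counting proteoforms with every reporter.
- If MS1 shows ladders spaced by the tag mass, labeling is heterogeneous. For missing tags, denature fully, remove competing amines or thiols as appropriate, and add more reagent. Hydroxylamine reverses much of the overlabeling from amine-reactive tags.
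- If particular channels are consistently off, check for precipitation before pooling and apply the lot's isotopic impurity corrections.

When reprocessing, normalize to the constant lysate, sum reporters across each proteoform's spectra, and never treat missing values as zero. Leave the standards out of one channel next time to measure interference directly. If compression persists, use MS3 where available, or label-free MS1 quantification.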